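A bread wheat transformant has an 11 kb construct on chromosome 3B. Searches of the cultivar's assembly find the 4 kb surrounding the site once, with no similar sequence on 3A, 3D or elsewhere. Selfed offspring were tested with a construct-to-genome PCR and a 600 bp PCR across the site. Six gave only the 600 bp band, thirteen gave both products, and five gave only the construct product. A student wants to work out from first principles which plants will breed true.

Begin with what each chromosome can contribute. An intact 3B holds the flanking primers 600 bp apart and has no site for the construct primer, so it yields only the flanking product. A 3B carrying the insertion yields the junction product, but its flanking primers lie more than 11 kb apart, beyond the reach of a short extension step.

Reading genotypes from these products assumes that nothing else can make the 600 bp band. In wheat that often fails, because a homeolog that normally loses the competition for primers can amplify when both true targets are interrupted. Homozygotes then look hemizygous, and their flanking products must be sequenced. This site, however, lies in sequence with no close copy anywhere in the assembly. The assumption holds, and the gel can be read directly.

1. Check that water gives no product and that untransformed DNA gives only the flanking band. Repeat any sample that fails in both reactions.

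2. Call the six plants with only the flanking band wild type, since neither chromosome supplies a junction.

3. Call the thirteen with both products hemizygous, since each product requires a different version of 3B.

4. Call the five with only the junction product homozygous, since no intact site remains.

5. Compare the counts with expectation. Half of a hemizygote's gametes carry the insertion, so disomic inheritance gives proportions of 1/4, 1/2 and 1/4. For 24 plants that means 6, 12 and 6, which closely matches the counts in hand.

6. Bag the heads of the five homozygotes and harvest each separately. Save DNA from one as a negative control for later flanking reactions.

Those five plants should pass this insertion to all their offspring, while the thirteen hemizygotes will segregate again. No further sequencing is needed to make these calls.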